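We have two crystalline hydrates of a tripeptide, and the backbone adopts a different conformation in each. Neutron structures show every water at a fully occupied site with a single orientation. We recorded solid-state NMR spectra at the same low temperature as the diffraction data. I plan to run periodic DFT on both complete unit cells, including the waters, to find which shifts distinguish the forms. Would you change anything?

Keep the waters and run the calculation as planned.

Explicit water causes trouble when a dissolved peptide is represented by a handful of MD snapshots. Each catches the solvent in a different chance arrangement, and the scatter can overwhelm the differences between conformers. In that setting, a continuum alone is worth its poorer absolute amide proton shifts, and inexpensive empirical predictors may separate the states just as well.

Your neutron structures show one ordered water arrangement per form. The spectrometer sees that same arrangement, so removing it would discard real hydrogen bonds.

Optimize both structures with identical settings and the experimental cells fixed. Calculate GIPAW shieldings, reference them consistently, and subtract the shifts of corresponding sites. Examine all nuclei without preselecting an atom type, and favor differences that comfortably exceed both your linewidths and the expected calculation error.

Laboratories have had mixed results with solvent models, so verify your own by comparing each calculated spectrum with its measured counterpart, particularly at sites bonded to water.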